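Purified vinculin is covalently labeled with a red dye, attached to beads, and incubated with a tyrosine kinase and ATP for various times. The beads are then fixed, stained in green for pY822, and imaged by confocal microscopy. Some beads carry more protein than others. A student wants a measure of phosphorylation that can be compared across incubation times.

Within the linear range, background-subtracted red intensity is R = aN, where N is the amount of vinculin. Green intensity is G = bfN, where f is the phosphorylated fraction and a and b are constants. Hence G/R = (b/a)f.

This cancellation fails if the reference overlooks phosphorylated molecules, as V9131 and V4505 do in fixed developing mouse heart. Here the reference dye is covalently attached and needs no accessible epitope. Outline the beads in red, calculate G/R for each, and plot this relative measure against time as usual.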